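The enzyme mix USER II is meant to open hairpin adapters so that DNA can be amplified. It cuts poorly when added straight to a finished ligation, probably because something carried over inhibits it. Column purification first restores most cutting.

PCR is meant to reveal parasites in cat faeces, but inhibitors extracted with the DNA can conceal them. A solvent wash before extraction reduces the problem. Both reactions improve when the target arrives with less company.

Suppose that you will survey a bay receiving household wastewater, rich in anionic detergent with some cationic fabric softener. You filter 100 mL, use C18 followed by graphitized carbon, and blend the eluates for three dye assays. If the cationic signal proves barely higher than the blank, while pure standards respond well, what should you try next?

Good standards beside a weak mixed sample suggest that something else in the sample is suppressing the response.

| Role | DNA methods | Bay survey |
|---|---|---|
| Target | Adapter or parasite DNA | Cationics |
| Interference | Leftovers or faecal substances | Anionics |
| Separation | Column or wash | Two cartridges |

The softener is probably being underestimated, and extracting more water would collect more anionics too. Cationics can also inflate the nonionic result.

Unlike the DNA inhibitors, the interfering material must be kept and measured. Repeat without blending, since C18 holds mainly anionics and carbon mainly cationics. Dry each eluate, take it up in about 4 mL of water, and do three assays per extract, six altogether. Add the amounts for each class last. If a cationic spike is poorly recovered, treat a negative as inconclusive.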